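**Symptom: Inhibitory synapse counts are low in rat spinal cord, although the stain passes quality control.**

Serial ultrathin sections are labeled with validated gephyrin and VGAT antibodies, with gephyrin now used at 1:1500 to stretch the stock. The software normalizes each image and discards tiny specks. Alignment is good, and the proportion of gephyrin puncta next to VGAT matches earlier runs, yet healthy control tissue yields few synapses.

**Likely cause:** The gephyrin antibody is too dilute. Under this kind of detection, puncta drop out at similar rates inside and outside synapses, so their proportion can pass inspection while counts fall severalfold.

**Fix:** Stain neighboring ribbons at 1:60, 1:300 and 1:1500. Hold the probability cutoff constant and calculate gephyrin–VGAT pairs per cubic micrometer. Adopt a dilution at which that density has not yet dropped, and use the proportion mainly for comparing different gephyrin antibodies. Plot both quantities, since support for this pattern is modest and comes from mouse cortex.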